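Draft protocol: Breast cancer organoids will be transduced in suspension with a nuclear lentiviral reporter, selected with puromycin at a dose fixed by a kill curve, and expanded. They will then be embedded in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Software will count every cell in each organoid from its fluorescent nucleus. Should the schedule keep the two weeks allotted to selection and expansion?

Survival of untransduced cells is the usual worry, and the kill curve addresses it. One might also ask whether a workaround designed for a pure gel is needed in a blend, since blends can be unexpectedly permeable. Indeed, this one allows nearly 90% of organoids to be labeled after setting, against almost none in Matrigel, probably through better access. Neither ingredient's usual behavior predicts that.

It saves time, however, only when partly labeled organoids are acceptable. That percentage counts organoids, and your software would miss each dark cell inside them. For uniform labeling, the conventional route is right.

1. Transduce in suspension as drafted.
2. Keep the two weeks for selection and expansion.
3. Embed the selected organoids in the 1:1 mixture and count nuclei as planned.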